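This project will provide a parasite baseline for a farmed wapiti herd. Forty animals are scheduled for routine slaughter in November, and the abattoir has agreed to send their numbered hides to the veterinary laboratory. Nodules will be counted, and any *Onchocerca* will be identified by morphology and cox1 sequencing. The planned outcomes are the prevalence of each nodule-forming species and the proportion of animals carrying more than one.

Both outcomes will be calculated only from animals whose inner hide and untrimmed carcass fascia, from shoulders to sacrum and over the thighs, have been searched. An examiner will therefore attend slaughter. In red deer, skinning carries off *O. jakutensis* nodules but generally leaves *O. flexuosa* on the back muscles, so hides understate mixed infection and can miss a species. Because wapiti may differ, we will cross-tabulate species and surface. Missed carcasses will be coded as unexamined, and hide findings alone will support no claim of rarity or absence.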